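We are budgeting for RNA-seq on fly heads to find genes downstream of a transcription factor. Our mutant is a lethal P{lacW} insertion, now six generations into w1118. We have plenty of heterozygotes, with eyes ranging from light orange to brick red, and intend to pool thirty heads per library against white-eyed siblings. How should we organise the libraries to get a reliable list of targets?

Settle which flies carry your allele before making libraries. Those shades may be two insertions separating, and yours could be the light orange one. Lethality cannot decide, because both may be lethal. The other insertion may also alter expression, even raising your factor's transcript, and so produce convincing false targets.

Sort flies matched for age and sex, establish a line per shade, and genotype each by PCR across the transposon–gene junction. Backcross positives until their pigmented offspring are uniform, and confirm again. Then sequence replicate pools of verified heterozygotes, their wild-type siblings and any second-insertion line separately.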